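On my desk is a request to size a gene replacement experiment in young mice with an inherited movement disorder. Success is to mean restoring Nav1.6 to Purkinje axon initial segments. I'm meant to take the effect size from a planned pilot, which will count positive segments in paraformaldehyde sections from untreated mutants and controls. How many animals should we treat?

First I need to know there's something to restore. A mutant deficit can vanish with another stain, leaving almost every segment positive, and our endpoint would vanish with it.

My opening bet is glyoxal with a different antibody. I'll expand the pilot to both fixatives and both antibodies, at least three mice per genotype each, scored blind for fraction and unsaturated intensity. Matching counts wouldn't prove normal levels or function, so we would then examine brightness and sodium current as endpoints. I'll hold the animal order until I know which difference survives.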